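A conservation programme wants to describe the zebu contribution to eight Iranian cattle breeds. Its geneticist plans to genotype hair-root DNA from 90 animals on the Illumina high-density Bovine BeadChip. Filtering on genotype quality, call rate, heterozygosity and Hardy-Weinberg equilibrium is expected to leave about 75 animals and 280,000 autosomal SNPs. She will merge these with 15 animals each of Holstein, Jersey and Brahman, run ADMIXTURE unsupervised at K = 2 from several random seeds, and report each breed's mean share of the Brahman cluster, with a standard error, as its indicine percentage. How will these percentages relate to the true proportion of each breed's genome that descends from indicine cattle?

Let's start with what ADMIXTURE estimates. It fits two sets of allele frequencies and places each animal between them. We can read that position as indicine ancestry only if the two ends represent pure indicine cattle and the taurine cattle that actually contributed to these breeds.

At the zebu end we have Brahman, which was developed in America partly by grading up taurine cows and retains roughly a tenth taurine ancestry. If Brahman defines the extreme, the program will score it near 100% and absorb that taurine material into the cluster. A breed that is truly 45% indicine then reads about 45/0.9, or 50%. If an Iranian breed is more indicine than Brahman, it will help define the end instead and reduce this inflation, but we still have no guarantee that the end is pure.

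At the other end we have Holstein and Jersey, both strongly drifted European breeds. Iranian taurine ancestry comes from near the centre of domestication and retains variation that those breeds have lost. With only two clusters, some of that difference is assigned to the Brahman side. We could therefore see several percent, perhaps more, in a breed with no zebu ancestry. Both effects push upwards, and neither different seeds nor standard errors will reveal them.

We might also worry that Hardy-Weinberg filtering across pooled breeds removes the most informative SNPs. It can, but 280,000 remaining markers should resolve such a deep split easily.

We should expect a broadly correct ranking, with percentages that generally overstate indicine descent, by roughly five to ten points for intermediate breeds. She should report them as Brahman-cluster membership. For absolute proportions, she should add minimally admixed zebu such as Gir or Nelore, Near Eastern taurine references checked for introgression, and an outgroup, then cross-check with an f4 ratio.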